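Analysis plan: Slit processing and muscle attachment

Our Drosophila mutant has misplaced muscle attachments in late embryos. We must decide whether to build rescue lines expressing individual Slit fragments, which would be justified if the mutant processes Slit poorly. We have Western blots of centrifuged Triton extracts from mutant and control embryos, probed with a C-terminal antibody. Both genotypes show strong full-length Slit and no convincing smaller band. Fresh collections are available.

The rescue decision will wait until fragment recovery has been tested. A poorly extracted fragment could leave both genotypes looking uncleaved and conceal a real difference. Laboratories obtain different results for unexplained reasons, so we will establish which pattern holds here.

1. We will first probe both ends of Slit, recording the buffer and clearing spin. An N-terminal band near 150 kDa will indicate cleavage. We will seek the C-terminal fragment near 80 kDa, where it can appear without collagenase, and near 40 kDa, where it can appear after digestion. An authentic 80 kDa band should nearly vanish in amontillado mutants.
2. If neither appears, we will dissociate about 75 embryos per sample in 500 µL of M3 medium, using about six loose Dounce strokes without twisting. We will adjust the strokes so that the medium contains full-length Slit but no tubulin, which would suggest cell damage.
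3. We will centrifuge for five minutes at 4,000 × g and blot the medium. Any concentrator will have a cutoff well below 40 kDa.
4. Cells will be washed, resuspended in 20 µL of PBS, and given 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Matched samples will receive no enzyme.
5. After seven minutes at 4,000 × g, we will blot each supernatant and lysed pellet.
6. We will also extract the Triton-insoluble material in hot SDS and test whether collagenase generates the fragment from soluble full-length Slit.

A band requiring digestion will be considered consistent with matrix retention, although it cannot quantify retention or exclude degradation.

We will estimate the steady-state cleaved fraction as fragment/(fragment + full-length) only if both forms are recovered and detected comparably in each genotype. A reproducible decrease in the mutant, supported by the N-terminal blot, will justify building the lines. If recovery remains uncertain, we will report the extent of processing as unresolved.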